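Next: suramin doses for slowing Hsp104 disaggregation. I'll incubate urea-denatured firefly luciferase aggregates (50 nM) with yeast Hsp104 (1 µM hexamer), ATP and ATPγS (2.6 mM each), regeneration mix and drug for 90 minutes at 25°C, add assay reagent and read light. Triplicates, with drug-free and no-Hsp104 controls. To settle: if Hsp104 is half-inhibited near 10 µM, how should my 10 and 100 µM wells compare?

I'll start from a simple inhibition curve. With a midpoint of 10 µM, I get 50% activity at 10 µM and about 9% at 100 µM. The ATP and ATPγS mixture lets Hsp104 work without Hsp70 and Hsp40, so I expect a usable drug-free signal.

Could the drug run short? One micromolar hexamer means 6 µM subunits and 12 µM nucleotide sites, so binding could take up a fair share of the lower dose. But if 10 µM is the midpoint under these conditions, that is already included. Depletion or cooperativity would mainly steepen the curve and push the high dose lower.

Next I wonder whether the control plateaus, letting inhibited wells catch up. At very roughly ten ATP per subunit per minute, I would use about 5 mM in 90 minutes, which a normal regeneration mix covers. Hsp104 outnumbers luciferase twentyfold, but recovery from these aggregates is slow and usually partial. Some flattening could lift the 10 µM reading, though it is unlikely to erase the difference between doses.

Suramin is a sticky polyanion, so I also consider inhibition of luciferase itself. To distort the comparison much, it would have to remove a substantial fraction of the light after dilution into assay reagent, where abundant substrates oppose active-site binding. I have no strong reason to expect that at the lower dose. Even a 30% loss at the higher dose would only move 9% to about 6%. Adding suramin to finished drug-free reactions just before reading would measure any such contribution.

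After subtracting the no-Hsp104 background, I expect the 10 µM wells to give about half the drug-free light and the 100 µM wells about a tenth or less. The 100 µM wells should be roughly fivefold dimmer, and may approach background if the curve is steep.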